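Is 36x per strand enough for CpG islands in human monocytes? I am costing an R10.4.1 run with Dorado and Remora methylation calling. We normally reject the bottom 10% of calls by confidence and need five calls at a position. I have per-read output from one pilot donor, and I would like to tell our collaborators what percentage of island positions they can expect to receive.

The usual calculation multiplies depth by 0.9 and predicts under 1% extra loss, but it wrongly treats rejections as random. They concentrate at certain positions, apparently mostly unmethylated ones, which more reads may not rescue. Budget for about 10% of island positions going missing, beyond ordinary coverage gaps.

That estimate is tentative, so check your pilot. Apply one genome-wide threshold, count island positions that go from at least five calls to fewer than five, and divide by all island positions. Report those starting below five separately, and repeat for promoters and GC bins.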